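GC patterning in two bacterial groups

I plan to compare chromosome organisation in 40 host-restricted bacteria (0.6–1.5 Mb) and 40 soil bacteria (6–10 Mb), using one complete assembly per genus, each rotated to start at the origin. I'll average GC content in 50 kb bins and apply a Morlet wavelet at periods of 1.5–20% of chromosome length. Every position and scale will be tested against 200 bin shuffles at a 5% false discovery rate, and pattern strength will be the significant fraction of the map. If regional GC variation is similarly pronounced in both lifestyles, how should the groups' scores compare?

The soil bacteria will probably score substantially higher, even with equally pronounced regional GC variation, because the analysis is much better able to detect patterns in their chromosomes.

The periods scale with chromosome length, but the bins stay at 50 kb. A host-restricted chromosome supplies only 12–30 bins, whereas a soil chromosome supplies 120–200. The shortest resolvable period is two bins, or 100 kb. For a 0.6 Mb chromosome, the requested periods run from 9 to 120 kb, so almost the whole range is unresolvable. Even at 1.5 Mb, only the portion from 100 to 300 kb survives. For soil chromosomes, the ranges run from 90–1,200 kb to 150–2,000 kb and are almost entirely resolvable.

Power also differs at the scales that remain. A pattern spanning two or three bins is easily matched by shuffling, while one spanning twenty or thirty is not. The shuffles control false positives but cannot recover information lost through averaging, so many small genomes will score at or near zero.

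Since genome size and lifestyle are completely confounded, this gap would look biological. Use the same number of bins per chromosome, perhaps 1,000, and plant equal-strength patterns in simulated genomes of both sizes to check that sensitivity is comparable. Compare pattern amplitudes as well as significant fractions before attributing any difference to lifestyle.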